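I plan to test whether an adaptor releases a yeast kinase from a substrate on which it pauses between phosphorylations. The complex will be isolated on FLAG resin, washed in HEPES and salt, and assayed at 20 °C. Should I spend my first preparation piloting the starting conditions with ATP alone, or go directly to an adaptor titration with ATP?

Do the pilot, because you are purifying an intermediate whose behaviour may depend on something bound reversibly. Separation keeps removing whatever dissociates, so such associations run down. Oppositely charged proteins, for example, can part on a sizing column as salt weakens their grip and the column carries them apart.

Your resin washes could similarly draw ADP out of the kinase. This probably happens with aPKC–Par6–Lgl, where ATP then bypasses the regulated nucleotide exchange and the regulators seem needless. For your kinase it is only a suspicion, but it could flatten a whole titration.

Split the washed resin in buffer with 10 mM MgCl₂. Give half 10 µM ADP, trying several loading times, then add 100 µM ATP without rinsing. Those amounts are starting points, and free ADP competes with ATP, so titrate their ratio and then fix it. If loading suppresses release, do your adaptor titration on ADP-loaded resin, where a factor that promotes exchange should restore it.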